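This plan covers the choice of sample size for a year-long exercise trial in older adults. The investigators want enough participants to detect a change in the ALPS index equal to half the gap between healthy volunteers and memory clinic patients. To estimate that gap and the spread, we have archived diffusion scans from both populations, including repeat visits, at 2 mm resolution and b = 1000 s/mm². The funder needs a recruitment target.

Derive the planning values from regions drawn on colour fractional anisotropy (FA) maps blacked out where λ2/λ3, the middle eigenvalue over the smallest, exceeds 1.8. Left–right fibres inflate ALPS even where colour and FA look normal. Healthy brains may be inflated more than degenerated ones, distorting both the gap and its spread. Because sample size scales with (SD/difference)², a gap overstated twofold would leave us recruiting a quarter of the people needed.

We will first verify that the cutoff hides known crossings but spares coherent tracts, then freeze it. An analyst unaware of group will select the ventricular body slice with the clearest blue projection and green association bands. Each band on each side will receive a 2 × 2 voxel region containing no blackened voxels or lesions. We will calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), taking the SD of change from repeat visits.

The funder will also see a target based on independent conventional placement. Evidence for masking is thin: it misses shallow or minor crossings, can remove true signal, and does not establish a glymphatic endpoint.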